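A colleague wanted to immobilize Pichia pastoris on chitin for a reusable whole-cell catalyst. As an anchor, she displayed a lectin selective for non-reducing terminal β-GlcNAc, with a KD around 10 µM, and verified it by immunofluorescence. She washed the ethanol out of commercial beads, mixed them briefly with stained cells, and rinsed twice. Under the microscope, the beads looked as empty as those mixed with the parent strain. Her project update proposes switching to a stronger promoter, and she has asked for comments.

The promoter change should wait until she has tried beads lightly digested with chitinase. Her test may have lacked usable ligand. A chitin chain carries a single non-reducing end, which can be tucked inside the solid. If a cell cannot reach several at once, it gains no avidity, and making more lectin is unlikely to help.

She should hold back some original beads and expose the others to combined endo- and exochitinases, whose internal cuts generate fresh ends. Reasonable but untested pilot conditions are 0.1–1 mg/mL, pH 6 and 25 °C, with aliquots taken after 15, 60 and 240 minutes. Thorough rinsing must follow, as GlcNAc and diacetylchitobiose inhibit binding at micromolar levels.

She can then repeat her assay with both strains on original and treated beads, choosing the least digestion that gives selective coating of undamaged beads. Cell clumps do not count as attachment. Coating that requires both lectin and digestion, and is blocked by free GlcNAc, would vindicate the anchor. The explanation about ends remains an inference, and stability over a long catalytic run needs its own test.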